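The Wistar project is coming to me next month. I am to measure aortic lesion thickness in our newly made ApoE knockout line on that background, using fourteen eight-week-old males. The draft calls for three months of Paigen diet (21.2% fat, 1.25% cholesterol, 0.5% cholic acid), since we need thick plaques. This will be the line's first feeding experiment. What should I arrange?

Ordinarily I would start everyone together, but that stakes every rat on the feed. It kills young male Sprague Dawley ApoE em1Sage knockouts in roughly two weeks. Labs' results disagree, and whether our Wistars share that vulnerability is unsettled. If they do, I could lose all fourteen.

I will feed four for at least four weeks beside normal-diet littermates, checking breathing and activity twice daily under approved humane endpoints. Any death or distress means stopping and piloting something milder. Otherwise, I will start the cohort and keep watching.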